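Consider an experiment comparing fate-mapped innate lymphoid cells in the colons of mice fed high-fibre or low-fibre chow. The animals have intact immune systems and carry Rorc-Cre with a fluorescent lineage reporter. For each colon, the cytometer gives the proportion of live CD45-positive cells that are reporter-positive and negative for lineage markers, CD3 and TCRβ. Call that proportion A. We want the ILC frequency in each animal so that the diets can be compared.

The customary approach equates A with the ILC frequency, which wrongly assumes that every T cell displays enough receptor to be excluded.

Let I be the true frequency of labelled ILCs and T that of labelled αβ T cells, which acquire the reporter when they express RORγt in the thymus. Let p be the share of those T cells that appear receptor-negative. Because CD3 and TCRβ are downregulated together, staining both does not drive p to zero. Therefore A = I + pT.

Since T is far larger than I, even a small p matters. If T were 100 times I, a leak of 1 percent would fill half the gate.

To measure pT we need a marker that survives receptor loss. CD90 and CD127 are shared with ILCs, but CD5 stays high on these T cells and separates them. Calling the CD5-positive fraction of the gate f, we have f ≈ pT/A, and so I ≈ A × (1 − f). The inflation is 1/(1 − f). Plausible values of f, roughly 0.4 to 0.8, give about twofold to fivefold overcounting. That range has a narrow evidence base, and diet might change f, so it must be measured.

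1. Stain CD3, TCRβ and CD5, preferably with CD5 alone in its channel.
2. Gate live, single, CD45-positive, lineage-negative, CD3-negative, TCRβ-negative, reporter-positive cells.
3. Plot CD5, fixing the threshold from a fluorescence-minus-one control and the sample's T cells, and retain the negatives.
4. Calculate A × (1 − f) for every colon, compare the diets, and show the CD5 plots.

To test the assignment, sort both fractions and measure Trac and Trdc by quantitative PCR alongside αβ T cells, γδ T cells and a non-T-cell control. Abundant Trac supports T cell identity without proving rearrangement. Retained cells should resemble ILCs from RAG-deficient reporters. They include former RORγt expressers, so counting current ILC3s also requires RORγt staining.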